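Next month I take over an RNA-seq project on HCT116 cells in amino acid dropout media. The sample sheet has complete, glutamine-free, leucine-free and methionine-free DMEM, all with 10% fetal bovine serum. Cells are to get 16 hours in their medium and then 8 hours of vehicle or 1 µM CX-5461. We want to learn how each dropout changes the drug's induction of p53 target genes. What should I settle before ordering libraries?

Before anything is sequenced, I must measure pre-rRNA alongside p53 in the glutamine-free medium and go to 10 µM if neither moves. In HCT116 cells lacking glutamine, 1 µM leaves both unchanged, although the cells go on making uL5 and uL18. Ten times the dose restores both responses. As written, the sheet would yield uninduced p53 targets that I could easily misread as a downstream block.

For the pilot, I'll keep the planned timing and serum, with 4 mM glutamine in every medium except the glutamine dropout. Each medium gets vehicle, 1 µM, 10 µM and an AMG 232 positive control. I'll harvest protein for a p53 immunoblot and RNA for RT-qPCR of the 5′ external transcribed spacer. Every comparison will be against that medium's own vehicle.

Then I'll decide medium by medium:

- Where 1 µM lowers pre-rRNA and raises p53, I'll leave the dose alone. It works in complete medium and in some amino acid dropouts.
- Where only 10 µM does both, as I expect without glutamine, I'll take that dose or titrate down from it.
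- Where pre-rRNA drops but p53 doesn't follow, I'll look into translation and see whether AMG 232 worked.
- Where p53 climbs with no drop in pre-rRNA, I'll blot γH2AX for DNA damage.
- Where both stay put at either dose, I'll test the drug stock and measure synthesis by nascent RNA labelling.

For the write-up, I'll reserve "nucleolar stress" for a response shown to depend on uL5/uL18, since p53 induction at 10 µM doesn't establish that by itself.

I'll revise the sheet to include 10 µM in the glutamine-free arm, add a complete-medium arm at the same dose for comparison, and order libraries once the pilot shows both readouts responding.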